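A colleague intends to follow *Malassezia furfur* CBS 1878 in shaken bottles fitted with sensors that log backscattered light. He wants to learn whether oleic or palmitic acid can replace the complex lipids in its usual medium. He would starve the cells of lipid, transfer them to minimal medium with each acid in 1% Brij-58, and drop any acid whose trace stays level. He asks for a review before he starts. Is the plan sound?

Brij-58 is the usual carrier for feeding *Saccharomyces* fatty acid synthase mutants, but starved *Malassezia* in minimal medium can fail to grow on usable acids supplied in it. His rule could therefore discard a good substrate, whatever sensor records the growth. The evidence is firmest for his species on oleic acid and thin for palmitic acid, and the reason remains unknown.

He should use 1% Tergitol NP-40, in which this strain grows with either acid but not without lipid. The revised run goes as follows.

1. Take colonies from modified Dixon medium into plain water. Tween would introduce a mixture of fatty acids.
2. Hold about 5 million cells/ml in glucose, ammonium nitrate and salts, with no lipid or detergent, for three days at 33°C and 180 rpm. This schedule is workable, though not a proven optimum. Avoid needless delay, since viability halves in about a week.
3. Warm and filter each acid at 10 mM in 10% Tergitol. Warm the palmitic stock again before dispensing it.
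4. Dilute the stocks tenfold into minimal medium, giving 1 mM acid, and inoculate. Also inoculate one bottle with Tergitol as the only supplement and one with modified Dixon medium. Prepare an uninoculated bottle for each supplement.
5. Log the signal hourly for 72 hours at 33°C and subtract the matching uninoculated trace. Examine samples microscopically, because palmitic acid forms light-scattering aggregates that subtraction does not fully remove.
6. Accept a weak rise only if it exceeds that in the Tergitol-only bottle, since the inoculum may carry lipid with it.

If the lipid-free bottle grows, he should wash or starve the cells further, and if the Dixon bottle fails, he needs a fresh inoculum. Before rejecting an acid, he should compare 1% Brij, 1% Tergitol and no detergent, each with and without 1 mM oleic acid, beside the Dixon control. He should go ahead once the carrier is changed and the control bottles are added.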